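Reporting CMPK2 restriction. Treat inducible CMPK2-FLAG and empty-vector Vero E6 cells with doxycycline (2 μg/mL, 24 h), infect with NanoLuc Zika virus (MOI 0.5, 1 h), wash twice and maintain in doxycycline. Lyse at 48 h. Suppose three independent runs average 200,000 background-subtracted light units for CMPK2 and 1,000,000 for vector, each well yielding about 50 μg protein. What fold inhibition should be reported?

If this result turned out to be misleading, where would the error have entered? Both lines receive doxycycline and the same infection and washes, so the vector control covers drug exposure and handling. What it cannot reveal by luminescence alone is whether three days of overexpressing a mitochondrial protein left fewer living cells to produce NanoLuc.

To explain the whole difference, however, the CMPK2 wells would need to contain roughly a fifth as many cells. That should cause an obvious fall in lysate protein, since dead Vero cells largely detach and are removed with the medium. You recover about 50 μg from both. Modest differences in growth, or some virus-induced loss in the vector wells, could be hidden in that figure, but an 80% deficit is very unlikely. NanoLuc also needs no ATP, so altered mitochondrial energy supply would not directly dim the reaction in the lysate.

The other step the controls cannot see is the conversion of light into a claim about virus. At MOI 0.5 and 48 hours, the signal combines translation, RNA replication and spread. If the vector culture is nearing a plateau, the ratio could differ from one measured earlier, and infectious yield need not fall by the same factor. That limits how you describe the number, but it does not undermine the comparison at your chosen endpoint.

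Report fivefold inhibition, equivalent to an 80% reduction, of Zika NanoLuc reporter activity at 48 hours relative to doxycycline-treated empty-vector cells. Normalising to protein gives the same result, with 20,000 light units per μg for vector and 4,000 for CMPK2. Mention the matched protein yields alongside it, because they argue against cell loss as the explanation.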